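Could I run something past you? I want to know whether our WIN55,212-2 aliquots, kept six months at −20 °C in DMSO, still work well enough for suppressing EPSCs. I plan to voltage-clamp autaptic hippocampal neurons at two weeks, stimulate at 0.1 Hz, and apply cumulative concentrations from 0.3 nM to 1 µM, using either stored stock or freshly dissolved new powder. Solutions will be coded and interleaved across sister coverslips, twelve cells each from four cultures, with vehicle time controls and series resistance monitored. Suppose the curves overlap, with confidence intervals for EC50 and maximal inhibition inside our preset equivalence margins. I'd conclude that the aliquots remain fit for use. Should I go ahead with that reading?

My first question is whether a weakened stock could pass this test. At a saturating concentration it easily could, since even a substantial loss of WIN55,212-2 might leave CB1 signalling near its maximum. Your series runs from 0.3 nM to 1 µM, though, which should span the rising part of the curve in autaptic neurons. Losing half the active drug would roughly double the apparent EC50, even with spare receptors, so the measurement responds to the failure you care about.

Next I wonder about the compound's stickiness. It adsorbs to tubing and washes out slowly, so delivered concentrations may differ from nominal ones. However, ascending cumulative application needs no washout between steps, and both stocks face the same losses. Carryover between coverslips could blur a difference, but it would have to suppress baseline transmission appreciably while still leaving well-defined curves, which seems unlikely here.

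Could declining EPSCs masquerade as drug action in both groups? Rundown and rising series resistance could do that, but your vehicle time controls and monitoring address them. Stimulation at 0.1 Hz should cause little cumulative depression, and the brief depolarisations are unlikely to release much endocannabinoid. Some receptor desensitisation may occur, but it is unlikely to cancel a real potency difference neatly. Variation in cannabinoid sensitivity between neurons would mainly widen your intervals, making equivalence harder to show.

Finally, the new powder may come from another lot, and wet or evaporated DMSO could have changed the stored concentration. Those possibilities would matter for a claim about chemical stability, whereas you only need the aliquots to perform like fresh drug.

I would go ahead with your reading as planned. With both intervals inside the preset margins, I am fairly confident that the risk of a practically important loss of activity is low for suppressing EPSCs in this preparation.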